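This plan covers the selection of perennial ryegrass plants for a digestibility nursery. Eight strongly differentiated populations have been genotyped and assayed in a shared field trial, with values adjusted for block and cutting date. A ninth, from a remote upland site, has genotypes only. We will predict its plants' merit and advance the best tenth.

A hasty shortlist from a structure-corrected model could advance the wrong plants despite reassuring random cross-validation, which keeps every population in training. In an unrepresented population, fixed population effects usually lower ranking accuracy, and fixed principal components sometimes lower it drastically. Our primary analysis will therefore be genomic BLUP with no fixed term beyond the intercept. As outside evidence is inconsistent, all three specifications will be refitted eight times, each time excluding one population and correlating predictions with digestibility inside it. After reviewing average and largest losses, we will substitute only a consistently better model.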